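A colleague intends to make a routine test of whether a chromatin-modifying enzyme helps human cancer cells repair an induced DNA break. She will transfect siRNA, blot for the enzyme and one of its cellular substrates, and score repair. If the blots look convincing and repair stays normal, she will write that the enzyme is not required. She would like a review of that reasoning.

The conclusion would outrun the evidence. A strong bulk knockdown can leave substantial chromatin immunoprecipitation (ChIP) signal at the break, with recruitment just weaker or later. This is established for SIRT1 at an engineered break in human cancer cells, so local depletion of her enzyme needs measuring. She should follow the enzyme and its local substrate mark by input-normalized ChIP, before cutting and throughout repair. Her draft should say "requirement unresolved" until controls show clear recruitment and knockdown cells, still repairing normally, show none at any time.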